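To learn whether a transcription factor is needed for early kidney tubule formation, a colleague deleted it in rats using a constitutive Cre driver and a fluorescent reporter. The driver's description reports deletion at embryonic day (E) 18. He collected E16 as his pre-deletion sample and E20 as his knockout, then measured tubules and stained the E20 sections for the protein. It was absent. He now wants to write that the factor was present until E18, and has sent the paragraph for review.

The claim needs an earlier time course. The description shows that deletion has happened by E18, and it says nothing about whether E16 is intact.

The gap can be days. In mouse testes, the AMH-Cre line generally quoted at E14–15 can activate a ROSA26 reporter in virtually all Sertoli cells by E12.5, and the target protein can be gone about a day later. Its onset can only be documented by looking before E12.5. Evidence for that schedule is narrow and results across labs are mixed, so he must measure the timing in his rats.

He should first stain the E16 sections for reporter and protein. If they are labeled, he should collect backward at daily intervals until the lineage is negative, including Cre-positive reporter controls with wild-type target alleles. Using a lineage marker independent of the target, he should score the fraction of cells labeled and the fraction of labeled cells lacking protein in each embryo. PCR on sorted labeled cells will confirm excision.

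He can then report separate intervals for recombination and protein loss. If E16 already lacks the protein, his comparison was between two knockout stages.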